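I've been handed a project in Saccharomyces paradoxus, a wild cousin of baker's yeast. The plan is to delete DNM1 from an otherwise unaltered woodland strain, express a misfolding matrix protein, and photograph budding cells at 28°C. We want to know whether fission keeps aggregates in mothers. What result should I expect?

I'd see only the destination, with one mechanism missing. Any other way of getting there would make that mechanism seem needless. Arabidopsis mutants with impaired RNA movement still bleach around veins producing a silencing RNA, probably thanks to sap transport and less affected channels.

In baker's yeast, dnm1Δ mitochondria fuse into nets that hold aggregates together, masking or reversing the retention defect. I suspect I'd get a similarly deceptive negative, though this species needs checking.

I'll look for aggregates in nets, then delete FZO1 from the knockout and confirm that it is tubular. That dnm1Δ fzo1Δ strain is where slower clustering and increased inheritance should appear, if remodelling matters. I'll make dnm1Δ mgm1Δ too, to explore leftover clustering through the matrix.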